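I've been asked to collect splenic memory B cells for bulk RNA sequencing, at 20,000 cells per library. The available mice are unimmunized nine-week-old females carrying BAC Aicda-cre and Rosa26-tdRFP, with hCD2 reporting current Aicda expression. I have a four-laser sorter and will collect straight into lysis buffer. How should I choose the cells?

The tempting rule is mature, red and hCD2-negative. But that lets a single sign stand for a cell type, and a sign is only known to be exclusive among the cells that somebody has examined. Any overlooked carriers get collected too, and their properties are credited to the target. Fly geneticists meet this with VGAT-Gal4, a driver intended for GABA-releasing neurons that also reaches the larva's insulin-producing cells.

Who else could be red, then? Developing B cells can express enough Aicda to trip Cre without staining for hCD2. They stay red for life, so gating out CD93⁺ transitional cells won't remove their naive descendants. In mice this young, those could be most of my tube, and I'd publish a largely naive transcriptome as memory.

Reports differ between labs, so I'll run a pilot. For each mouse I'll divide the red fraction of transitional T2 cells by that of mature non-germinal-centre cells. This roughly estimates the share due to development, assuming steady labelling and equal survival.

For the libraries, mature CD38⁺GL7⁻RFP⁺hCD2⁻ B cells will be only my parent gate. From it I'll take IgM⁻IgD⁻ cells that stain for IgG or IgA, noting that unswitched memory is lost. If I can't reach 20,000, I'll pool mice and keep the gate narrow.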